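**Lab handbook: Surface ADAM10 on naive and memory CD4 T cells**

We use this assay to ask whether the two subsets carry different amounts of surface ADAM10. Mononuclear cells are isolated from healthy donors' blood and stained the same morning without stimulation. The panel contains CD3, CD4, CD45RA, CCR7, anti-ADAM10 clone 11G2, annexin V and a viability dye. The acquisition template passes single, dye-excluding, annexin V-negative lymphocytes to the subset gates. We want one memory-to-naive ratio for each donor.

Use background-corrected 11G2 fluorescence directly. This clone can badly underread ADAM10 on apoptotic cells, probably because exposed phosphatidylserine brings its epitope against the membrane. Here both subsets come from the annexin V-negative gate, so that source of bias is absent and routine staining is appropriate.

1. **Titrate each antibody lot and choose a saturating concentration.** Limiting antibody can compress a real difference between subsets.
2. **Stain equal numbers of unfixed cells in the cold.** Consistent conditions make tubes comparable, and cold limits antibody uptake.
3. **Keep calcium-containing binding buffer on the cells from annexin V staining through acquisition.** Annexin V needs calcium to remain bound, and the template relies on its signal.
4. **Prepare single-stain controls and a tube containing everything except 11G2.** The former set compensation, while the latter gives each subset its own background.
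5. **Acquire promptly with the saved instrument settings.** This keeps the cells healthy and the signals within the detector's linear range.
6. **Apply the template, then select CD3-positive, CD4-positive cells.** Define naive cells as CD45RA-positive and CCR7-positive, and memory cells for this assay as CD45RA-negative. Fixed definitions prevent gating choices from appearing as donor differences.
7. **Record the median 11G2 fluorescence of each subset.** Medians resist outliers and describe a shift in level better than percent positive does.
8. **Calculate (memory median − memory background) / (naive median − naive background).** Separate backgrounds allow for differences in autofluorescence.
9. **Summarize the ratios across donors.** Each donor counts as one biological replicate, however many cells were acquired.

Report the value as relative surface ADAM10. A ratio above 1 indicates more on memory cells, and a ratio below 1 indicates more on naive cells. This comparison does not require surface biotinylation or an antibody to a second epitope.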